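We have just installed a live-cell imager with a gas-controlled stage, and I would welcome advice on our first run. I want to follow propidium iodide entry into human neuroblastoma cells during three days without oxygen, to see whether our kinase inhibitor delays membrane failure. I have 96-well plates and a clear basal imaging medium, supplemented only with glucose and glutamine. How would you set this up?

Add 10% serum to that medium before deoxygenating it, and keep the cells fully fed beforehand. Basal medium gives cleaner images, but resting cells seem to save enough ATP on translation to survive on glycolysis, so few nuclei may ever stain.

Devote your first runs to wells with and without serum, under both hypoxia and normoxia. Only one line underpins this advice, and other labs see the reverse in some non-neuronal tumour cells.

Then test your inhibitor beside 5 µg/mL cycloheximide. Slower translation should itself delay dye entry, so check whether your drug suppresses protein synthesis.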